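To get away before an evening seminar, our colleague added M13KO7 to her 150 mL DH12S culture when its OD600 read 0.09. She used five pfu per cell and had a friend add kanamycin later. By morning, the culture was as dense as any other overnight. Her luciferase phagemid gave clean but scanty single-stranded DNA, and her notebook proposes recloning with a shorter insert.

Change the timing before changing the insert. With DH12S and M13KO7, the population present at infection sets the harvest, so starting this sparse typically cuts it several-fold. Neither overnight growth nor additional phage makes up the difference. She should wait for OD600 0.6, add about 3.6 × 10¹¹ pfu to keep the same ratio, and leave the culture undiluted, since dilution can erase the yield. Reports from elsewhere are inconsistent, so she should confirm the gain by infecting small cultures at both densities and comparing particle DNA from equal volumes on a gel.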